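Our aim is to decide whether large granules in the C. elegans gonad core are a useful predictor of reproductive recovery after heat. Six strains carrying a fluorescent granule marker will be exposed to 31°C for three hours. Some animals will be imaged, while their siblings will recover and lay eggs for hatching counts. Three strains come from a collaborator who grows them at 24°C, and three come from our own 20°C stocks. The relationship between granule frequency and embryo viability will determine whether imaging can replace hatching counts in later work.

All six strains will be reared at 20°C before any relationship is estimated. Development at 24°C nearly abolishes large core granules, yet embryo viability can recover about as well as usual. Keeping each strain under its customary conditions would therefore mix strain differences with culture history and distort the prediction. Normal oocyte granules or heat-shock reporter induction would not establish that the groups were comparable.

1. Marker visibility will be verified at 20°C. If any line silences, all lines will be assessed with an endogenous tag or CGH-1 staining.
2. Experimental animals will hatch and feed in one monitored 20°C incubator. Moving the collaborator's adults there shortly before treatment will not suffice for inclusion.
3. Mid-L4s will be selected roughly two days after L1 plating and aged a further 18–20 hours at 20°C.
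4. Sealed, seeded plates will spend three hours in a 31°C water bath while controls remain at 20°C.
5. The imaging group will be examined immediately, as granules disperse within about four hours. Siblings will recover at 20°C for egg collection over matched intervals.
6. A blinded scorer will record large, small or absent core granules, disregarding perinuclear P granules and listing oocytes separately. Size boundaries will come from stressed and unstressed pilot animals raised at 20°C.
7. A run will be accepted when about 85% or more of heated wild-type controls, and no more than about 5% of unheated ones, show large core granules. A response confined to oocytes will trigger checks of rearing temperature and tiar-1 genotype.
8. For accepted runs, hatching fraction will be modeled against granule frequency, accounting for strain and day.

An absence of granules will not itself be interpreted as lost protection. The rearing effect has a narrow evidence base and no known mechanism, so an additional wild-type group raised at 24°C will test it outside the main model.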